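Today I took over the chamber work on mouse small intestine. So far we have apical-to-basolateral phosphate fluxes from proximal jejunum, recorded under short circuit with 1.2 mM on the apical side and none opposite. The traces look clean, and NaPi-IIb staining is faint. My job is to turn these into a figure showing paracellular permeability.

Passive flux at zero voltage has no preferred direction, so I can test whether these numbers are passive. Faint staining cannot settle it, since a few carriers running flat out may move more phosphate than the junctions do. I will give matched tissue the mirror-image setup, with tracer and 1.2 mM phosphate basolaterally and none apically. Any absorptive excess is my estimate of active transport. Reverse flux divided by concentration goes in the figure, with the caveat that secretion or edge damage would raise it. Our present data support only apparent total permeability.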